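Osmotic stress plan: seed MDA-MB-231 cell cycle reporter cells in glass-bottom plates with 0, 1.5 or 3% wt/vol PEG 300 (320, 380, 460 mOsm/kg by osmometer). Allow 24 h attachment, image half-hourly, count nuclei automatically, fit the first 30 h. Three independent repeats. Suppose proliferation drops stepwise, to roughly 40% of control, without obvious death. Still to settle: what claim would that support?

If the osmotic interpretation proved wrong despite good osmometer readings and healthy-looking cells, the likeliest unseen step would be the choice of solute. PEG concentration and osmolality rise together, so a chemical effect of PEG or its oxidation products could also give a stepwise response. It would, however, have to cause much of a 60% fall in proliferation without obvious death. PEG 300 is neutral, fairly unreactive and slow to cross membranes, and 3% is about 100 mM, an ordinary concentration for an osmolyte. Meanwhile, an extra 140 mOsm/kg is a rise of over 40%, ample to shrink cells and delay their cycle. With fresh, good-quality PEG, chemical toxicity is unlikely to be the main cause.

Another route to a wrong answer is the count itself. Cell cycle reporters can go briefly dark after mitosis, so some nuclei may be missed, and PEG present at seeding might reduce attachment. Neither readily explains the result. A different starting number or a constant missed fraction shifts the intercept of a log-count fit and leaves its slope alone. The missed fraction would have to change substantially during the 30 hours to mimic this slowdown, which is improbable after a day of equilibration and would be evident in the movies.

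The result would support the claim that sustained hyperosmotic stress, imposed with PEG 300, slows MDA-MB-231 proliferation in a dose-dependent way, to roughly 40% of the control rate at 460 mOsm/kg, without overt death. That figure describes approximately 24 to 54 hours of exposure. An osmolality-matched sorbitol arm would extend the claim to a second solute and would probably agree. Whether all cells slow down or a subset arrests is a separate question for the reporter tracks.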